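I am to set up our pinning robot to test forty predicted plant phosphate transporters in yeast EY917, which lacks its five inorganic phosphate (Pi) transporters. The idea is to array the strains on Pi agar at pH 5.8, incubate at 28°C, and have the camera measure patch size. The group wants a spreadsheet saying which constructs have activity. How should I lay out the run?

The choice of agar matters more here than any camera setting. My instinct is to omit glycerol-3-phosphate (G3P), since it bypasses the selection. Yet a construct that gives no rescue on Pi alone can beat the empty vector once 1 mM G3P is there too, and the robot would mark it negative without ever seeing that.

The precedent is narrow: one protein, EgPT8 from eucalyptus, with plates assessed visually. Its gains in liquid growth and cell phosphorus on both sources are measurable, but only running the extra plates will tell me whether my collection holds anything similar.

Here is the run as I'll program it.

1. Raise each strain to OD600 1 in selective medium containing 1 mM G3P. Give it 4 hours without phosphate, then normalize to OD600 0.5.
2. Fill the source plates with tenfold dilutions, placing empty vector and a proven transporter in every array.
3. Pin each array onto Pi agar, the same agar with 1 mM G3P, and agar with G3P as its only phosphorus.
4. Image everything at three and six days, comparing each strain with the vector on its own plate. Reject the run unless Pi alone supports the proven transporter and leaves the vector without growth.
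5. Retest hits in liquid with 1 mM Pi and 1 mM G3P, tracking growth for roughly 28 hours and assaying total phosphorus in washed cells collected at OD600 1. The controls must separate here too. These readings may reorder the hits and won't identify the phosphorus source.

My spreadsheet needs four categories. Growth on Pi alone is ordinary rescue. An advantage on the mixed agar that requires or increases with Pi means possible weak transport, pending tracer uptake. An equal advantage on G3P alone means a growth effect of unresolved substrate. I'll reserve "no detectable activity" for constructs that match the vector throughout a valid run.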